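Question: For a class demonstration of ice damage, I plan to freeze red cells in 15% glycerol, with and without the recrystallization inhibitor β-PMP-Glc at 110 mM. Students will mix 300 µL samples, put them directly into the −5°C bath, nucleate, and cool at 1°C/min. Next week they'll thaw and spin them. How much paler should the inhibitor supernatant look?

Best answer: Your schedule leaves no interval between adding a protectant and applying the stress. With living material, that interval can decide whether an additive protects or injures, however well it performs in a cell-free assay.

For this glucoside, immediate freezing gives under about 20% intact cells, against 30–40% for glycerol alone. The reason isn't known. Your inhibitor supernatant should therefore be redder, and students may decide that restraining ice growth is bad for cells.

Have them leave both tubes at room temperature for 5–10 minutes before cooling. Then expect roughly half the treated cells to survive, and a modestly paler supernatant. Waiting on ice is harmful too, and half an hour on the bench overshoots the peak, so give each pair a timer. Keep the full 110 mM even if stock is short, because half the dose can do worse than none.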